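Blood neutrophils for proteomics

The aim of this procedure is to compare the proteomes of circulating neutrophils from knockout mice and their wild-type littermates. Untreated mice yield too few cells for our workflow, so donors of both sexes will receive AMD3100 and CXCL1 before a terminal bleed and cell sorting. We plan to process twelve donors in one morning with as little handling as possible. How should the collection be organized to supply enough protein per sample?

Every donor here gets both a CXCR4 inhibitor and a CXCR2 agonist. Combining the injections would save handling, but co-injected AMD3100 and CXCL1 kill mice rapidly, possibly owing to the timing of the two stimuli. Wild types die too, so both halves of the comparison could be lost. Mice dosed in sequence appear unharmed.

1. Work out how many cells each sample needs, because one drug may suffice. Expect around eight times the resting wild-type count from CXCL1 alone, and close to double that from the sequential pair. KRH3955 alone at 2.5 mg/kg intravenously is another way to mobilize, although it should not be presumed to improve safety or yield.

2. If the yield demands both drugs, inject AMD3100 at 5 mg/kg intraperitoneally, let 20 minutes pass, and inject CXCL1 at 40 µg/kg intravenously. Other intervals might serve as well, but this one is practical.

3. Print both injection times for every donor on the run sheet. An unwritten pause is easily skipped when the sorter is waiting.

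4. Before collection day, test the sequence on a few mice, with vehicle and each drug alone for comparison. Laboratories report conflicting outcomes, and sex or background could alter the response, so use animals like your donors and the same routes. Keep them in sight throughout and apply the approved humane endpoints.

5. Count neutrophils in these mice before dosing and at 1, 2 and 3 hours. This shows whether the second drug adds cells and when to harvest.

6. Let the test settle the protocol. If mice sicken or the pair fails to exceed both single drugs, adjust the dosing or test KRH3955 alone. Otherwise, book the sorter and treat all twelve donors on the tested sequence.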